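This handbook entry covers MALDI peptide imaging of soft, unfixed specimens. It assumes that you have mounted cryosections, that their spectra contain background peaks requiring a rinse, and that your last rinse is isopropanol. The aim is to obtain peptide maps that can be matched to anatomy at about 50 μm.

1. Transfer sections, still wet, into isopropanol in a critical point dryer. Evaporation under nitrogen or in a desiccator can crack them, probably through capillary stress.
2. Fill slowly with liquid CO₂ and purge for at least 4 min, because leftover alcohol forms menisci.
3. Maintain over 1200 psi and 31 °C for 4 min to eliminate the liquid–gas boundary.
4. Bleed slowly to 550 psi, staying warm to prevent condensation, then vent.
5. Compare cracking, peptide intensity and localization with conventionally dried neighbors, since the evidence is qualitative and from one species.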